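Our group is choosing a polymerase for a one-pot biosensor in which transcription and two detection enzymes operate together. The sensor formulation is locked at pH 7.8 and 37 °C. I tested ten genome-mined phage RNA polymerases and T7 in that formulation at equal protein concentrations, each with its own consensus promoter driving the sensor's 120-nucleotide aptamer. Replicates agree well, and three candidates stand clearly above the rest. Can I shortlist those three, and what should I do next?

Yes, take those three forward. Screening only at T7-like pH misleads when you are free to change the reaction, because some mined polymerases perform several times better around 6.5. Your sensor has to operate at 7.8, and you measured there, so the ranking already reflects the output you can use.

Subtract the blank from each signal and divide by the corrected T7 value. Then purify the RNA from the three leaders and T7, run a denaturing gel, and choose the enzyme with the greatest mass of full-length product in your existing formulation.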